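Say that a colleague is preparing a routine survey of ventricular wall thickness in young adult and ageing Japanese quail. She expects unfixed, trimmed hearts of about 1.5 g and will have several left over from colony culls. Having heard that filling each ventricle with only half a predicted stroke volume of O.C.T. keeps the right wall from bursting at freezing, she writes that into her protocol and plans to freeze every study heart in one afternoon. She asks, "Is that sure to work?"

No, it isn't certain in quail, since the half fill rests on bench experience with adult junglefowl and tinamous. It does work in those birds, at ventricular masses from about one to a few grams, so it is a sensible opening choice for hearts of this size. She is right to avoid the full stroke volume, which can cost her the right wall despite sounding physiological.

What her protocol needs is a practice session with the leftover hearts. She should blot and weigh each, work out 0.175 × M^1.05 mL with M in grams, and put half of that into each ventricle. For 1.5 g, the injection is roughly 0.13 mL.

She should then examine the right wall twice, after filling and after sectioning. Damage at the first look calls for a smaller injection and a search for nicks made during trimming. For damage seen only at the second, less O.C.T. is the first thing to try. Sunken cavities call for a leak check before any extra medium. When the practice hearts show continuous walls and well outlined chambers, she can book her afternoon and use that fraction at both ages.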